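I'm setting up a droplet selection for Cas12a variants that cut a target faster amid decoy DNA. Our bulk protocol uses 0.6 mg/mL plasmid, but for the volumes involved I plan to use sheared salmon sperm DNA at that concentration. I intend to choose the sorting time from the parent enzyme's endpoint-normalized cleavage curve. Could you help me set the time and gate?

A gate based on that curve could demand more product than your droplets ever make. With SpyCas9, this much salmon DNA can cap cleavage near a fifth while the rate resembles that in plasmid. If surplus binding sites are to blame, Cas12a might suffer too.

Test the parent and a few variants in bulk without decoy and with each DNA at 0.6 mg/mL, sampling at 1, 10 and 120 minutes. For flat or discordant curves, try diluting each decoy separately toward 0.01 mg/mL. Choose a dose with measurable product, then set the time from the rate and the gate from the fraction of total target cleaved.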